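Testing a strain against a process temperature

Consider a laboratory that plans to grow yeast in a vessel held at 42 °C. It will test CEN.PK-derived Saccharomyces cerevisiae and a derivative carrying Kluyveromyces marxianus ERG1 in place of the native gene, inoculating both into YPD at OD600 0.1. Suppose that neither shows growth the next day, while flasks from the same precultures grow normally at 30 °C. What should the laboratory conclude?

It should conclude that the replacement gives no detectable growth benefit at 42 °C.

An early tie between these strains does deserve suspicion at 40 °C, where the parent is impaired but still multiplies. In YPD at that temperature, the derivative's higher 24-hour density first appears in the third daily passage. A fair test of sustained growth there involves returning both cultures to OD600 0.1 each day for about a week.

That procedure requires a growing population. A temperature of 42 °C is lethal to this yeast, and the ERG1 replacement does not rescue it. With no increase in density, there is nothing to dilute back, and further transfers would merely thin out the original inoculum. The healthy 30 °C controls show that the precultures and medium were sound.

The usual report is therefore sufficient. It gives the starting and final densities of the replicates, the temperature and the control readings, and limits its conclusion to 42 °C. The laboratory should end the test and rule out both strains for that vessel.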